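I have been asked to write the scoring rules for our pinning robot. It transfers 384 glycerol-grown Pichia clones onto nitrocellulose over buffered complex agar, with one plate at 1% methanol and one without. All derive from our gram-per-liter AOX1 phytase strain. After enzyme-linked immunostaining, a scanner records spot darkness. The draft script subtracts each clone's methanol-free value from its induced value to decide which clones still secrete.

That subtraction could reject our best clones. A strong secretor may stain fully on both plates, leaving a difference near zero. The likely reason is that partial derepression after glycerol supplies enough protein, over hours of capture, to saturate the stain. A scanner cannot recover contrast that the chemistry has lost.

I will therefore pin empty-vector controls on every membrane and score against those. We will wash off the cells and develop all membranes for the same time. If the controls darken, I will look for endogenous phosphatase or nonspecific antibody binding before scoring anything. Otherwise, a clone that is dark on both plates counts as a secretor.

Extra plates with less methanol would not rescue the subtraction. To rank clones or measure induction, I need Western blots of serially diluted supernatants from density-matched cultures.

Support for this expectation is thin, and vapor could play a part. I will pilot one array with its methanol-free copy in another incubator before finalizing the script.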